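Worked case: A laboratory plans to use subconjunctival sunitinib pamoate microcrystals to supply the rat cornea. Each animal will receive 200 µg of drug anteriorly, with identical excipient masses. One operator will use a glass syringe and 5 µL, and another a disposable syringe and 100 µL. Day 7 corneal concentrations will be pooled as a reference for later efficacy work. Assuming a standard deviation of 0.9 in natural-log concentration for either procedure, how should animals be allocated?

Before counting replicates, ask whether equal doses spread over unequal areas are replicates at all. A slowly emptying store feeds both its target and any nearby route of disposal, and changing its extent can change how the drug is shared between them.

The target here is the cornea, while conjunctival blood and lymph offer disposal. The broad bleb probably loses more by that route, although the mechanism is unproven. Pooling would blend two exposures, inflate the variance and understate what the dose can achieve. The gap might even be blamed on one operator's skill.

For this suspension, a small, concentrated injection can deliver several times more than a large, dilute one. That applies to the retina and, on slender evidence, by roughly threefold to the rat cornea. The two procedures are therefore separate treatments.

If their difference is of interest, have both operators give both volumes. For 80% power at two-sided 5% significance, each group needs about 1 + 16(s/ln R)² animals, where s is the log standard deviation and R the fold difference. With s = 0.9 and R = 3, that is 12. If only a reference is wanted, allocate every rat to 5 µL, after assaying what each operator's needle delivers.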